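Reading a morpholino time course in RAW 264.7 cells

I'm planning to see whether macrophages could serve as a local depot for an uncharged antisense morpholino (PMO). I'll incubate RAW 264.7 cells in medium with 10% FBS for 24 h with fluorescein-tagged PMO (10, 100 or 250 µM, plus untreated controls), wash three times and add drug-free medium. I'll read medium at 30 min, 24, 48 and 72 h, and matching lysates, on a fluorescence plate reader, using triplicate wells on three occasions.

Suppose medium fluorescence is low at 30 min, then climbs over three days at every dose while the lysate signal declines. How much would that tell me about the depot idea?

My first question is whether dying cells could produce this pattern. PMO is generally well tolerated, and toxicity should be strongly dose dependent, so it is an unlikely explanation for release at 10 µM as well as 250 µM. Crowding deserves more attention because RAW cells grow quickly, but death would have to approach the fraction of label released to explain it. I'd seed sparsely and check LDH alongside, allowing for the serum background.

Next I wonder about drug left on the plastic or in the wash film. The low 30-minute reading argues against liquid carryover, and slow desorption from plastic would not readily explain a matching loss from cells. Comparing total amounts per well would show whether the gain and loss balance.

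Then there is the label. Fluorescein dims in acidic endosomes, but buffered lysis removes that effect. Medium acidification would suppress the rise, while serum and phenol red mainly affect background and sensitivity, so I'd read samples against matched standards at the same pH. Free dye could mimic release, but the PMO backbone resists enzymes and the usual amide linkage is fairly stable, making wholesale cleavage unlikely.

I'd take the result as good initial evidence that these macrophages load tagged PMO and release it over days, which is the basic behavior a depot needs. It would not establish that enough active drug reaches neighboring cells in tissue. For that, I'd next put the conditioned medium on target cells and measure antisense activity.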